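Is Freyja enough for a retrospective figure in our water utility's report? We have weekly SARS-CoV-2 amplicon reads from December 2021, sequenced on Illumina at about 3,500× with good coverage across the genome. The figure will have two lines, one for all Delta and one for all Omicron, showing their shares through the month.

Most people would start with Freyja's standard barcodes, and here that is right. Barcodes become unreliable when you split close relatives, because extra mutations in circulating genomes can shift abundance between neighbors. That calls for fitting haplotypes from a full tree. Your two groups, however, differ at dozens of sites, and swaps among sublineages within either group disappear in its total.

Align the reads, trim primers, and run `freyja variants` followed by `freyja demix` with barcodes covering that month. Then plot the summed Delta and Omicron shares.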